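# Sialylation can make ApoE look less abundant on an immunoblot

## The same protein gives different signals

A protein's glycans can change its immunoblot signal, even after denaturing electrophoresis. Sialic acid, a sugar that caps glycans, lowers the signal that apolipoprotein E (ApoE) gives with the monoclonal antibody WUE-4. In samples from Huh-7.5 human hepatoma cells, removing sialic acid with neuraminidase converts slow ApoE bands to a faster band and raises the signal, although no ApoE has been added. Band intensity therefore reflects both amount and sialylation.

One possible reason is that sialic acid weakens WUE-4 binding. Alternatively, desialylated ApoE may be better retained on the membrane or easier to quantify as one band, which would affect other antibodies too.

## Why a matched control is not enough

It is tempting to assume that a detection bias cancels between samples blotted together. It cancels only when it is equal in both, and ApoE sialylation varies with cell type, treatment and compartment.

Huh-7.5 cells secrete sialylated ApoE without treatment. In primary human hepatocytes, the slow bands are not seen in untreated medium but appear with lomitapide, an inhibitor of microsomal triglyceride transfer protein. Their cell-associated ApoE lacks extensive sialylation even then.

A treatment that increases sialylation could therefore mimic reduced secretion or mask an increase. Likewise, comparing medium with lysate could understate the secreted share. Whether the bias is large enough to change such conclusions isn't established, and undigested blots do detect the rise in ApoE secretion that lomitapide causes in Huh-7.5 cells.

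## Remove sialic acid before comparing bands

Digest every sample in the comparison with neuraminidase before SDS-PAGE, including controls. One hour at 37°C works for concentrated medium and is a starting point for lysates. Run buffer-only mock digests alongside, and confirm that the enzyme collapses any upper bands into a faster one. Digestion improves detection, but how closely the digested signal tracks true amount isn't established.

## Other antibodies and cell types

The signal gain is known for WUE-4 and the ApoE3 isoform from Huh-7.5 cells, and other antibodies, isoforms and cells cannot be assumed safe. To check yours, blot replicate neuraminidase and mock digests of control and treated medium together, summing all ApoE bands. If digestion shifts the treated-to-control ratio beyond replicate scatter, your comparison is affected.

Undigested blots are fine for viewing band shifts or comparing samples known to be equally sialylated. Otherwise, digest by default before reading WUE-4 band intensity as ApoE amount.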